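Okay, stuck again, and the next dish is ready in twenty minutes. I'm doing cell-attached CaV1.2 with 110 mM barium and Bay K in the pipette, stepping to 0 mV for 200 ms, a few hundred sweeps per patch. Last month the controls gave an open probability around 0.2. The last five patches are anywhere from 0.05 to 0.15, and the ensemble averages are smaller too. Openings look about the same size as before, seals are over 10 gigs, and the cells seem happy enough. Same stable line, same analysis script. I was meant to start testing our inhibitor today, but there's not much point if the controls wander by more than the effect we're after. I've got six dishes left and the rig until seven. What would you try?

I'd make fresh Bay K first. Weak agonist would lower open probability with little change in amplitude, and it is light sensitive and sticks to plastic. Dilute an unused aliquot to last month's concentration, keep it in foil, and check that it's the same form, since the R-(+) enantiomer is an antagonist.

While you wait, compare old and recent sweeps. Fewer long openings point to Bay K. Normal long openings with more blank sweeps point to inactivation, so use fresh high-potassium bath to zero the membrane potential, hold at −100 mV, and allow five seconds between steps. If activity starts well and fades, suspect rundown and compare only a fixed early window. Check the channel count as well, since an unnoticed second channel would have inflated last month's values.

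Use the next two dishes for controls with fresh solutions, comparing about 50 sweeps at your usual holding potential with 50 at −100 mV. If activity is steady, use the other four for the inhibitor, even if the baseline isn't quite 0.2. Provided it crosses membranes, record before and after bath addition in the same patch, with one dish for vehicle, so differences between patches matter much less.

If it has to go in the pipette, or the baselines still drift, spend today on controls and thaw an earlier passage.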